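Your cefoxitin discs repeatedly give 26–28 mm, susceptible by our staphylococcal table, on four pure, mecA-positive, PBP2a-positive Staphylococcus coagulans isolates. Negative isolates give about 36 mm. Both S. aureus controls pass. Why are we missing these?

Cefoxitin is an unreliable screen for mecA in S. coagulans (formerly S. schleiferi subsp. coagulans). As with S. pseudintermedius, resistant isolates often give zones above the general staphylococcal breakpoints. Your drop from 36 mm to 26–28 mm shows that the discs are responding to the resistance, but the cut-off is wrong for this species. S. aureus controls cannot reveal that.

Use an oxacillin 1 µg disc instead, on Mueller-Hinton agar with a 0.5 McFarland inoculum at 35 °C. EUCAST calls zones below 20 mm resistant, read at 16 to 20 hours, while CLSI uses 17 mm or less, read at 16 to 18 hours. Check your current edition, where the organism may be listed under S. schleiferi. Run the four positives alongside a few negatives to verify the change, and look closely for growth within the zones. If any result is borderline or discordant, rely on PBP2a or mecA testing.

Report these four as methicillin resistant now, and correct any susceptible beta-lactam results already issued. I would also add the species exception to your table and recheck earlier S. coagulans, S. schleiferi and S. pseudintermedius isolates screened with cefoxitin alone. Because S. coagulans is tube coagulase positive, make sure that it is identified to species before anyone applies S. aureus rules.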